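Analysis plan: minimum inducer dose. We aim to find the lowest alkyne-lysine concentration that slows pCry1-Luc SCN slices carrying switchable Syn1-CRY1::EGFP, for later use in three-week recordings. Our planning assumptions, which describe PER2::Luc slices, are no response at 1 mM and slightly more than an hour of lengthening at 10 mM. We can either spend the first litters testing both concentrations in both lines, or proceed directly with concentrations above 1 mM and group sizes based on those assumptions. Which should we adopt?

The planning figures belong to PER2::Luc, whereas the recordings will use pCry1-Luc, which responds more strongly to this induction. It lengthens by about an hour at 1 mM and by one and a half to two hours at 10 mM. Proceeding directly would discard a working dose, so we adopt the first option.

Both lines will be transduced from one virus batch and recorded concurrently at vehicle, 1 mM and 10 mM. The pCry1-Luc 1 mM comparison will be powered for somewhat under an hour. The 10 mM group will receive spare slices, since some pCry1-Luc rhythms will damp too far to fit.

The outcomes will be each slice's period change from baseline and its EGFP signal on day four of induction. That day is fixed because fluorescence climbs for days.

A line difference at matched fluorescence will trigger separate calibration. One that vanishes only after matching will trigger dosing by expression. Adequately precise agreement at equal doses will require no correction. We will then titrate downward from the lowest concentration effective in pCry1-Luc itself.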